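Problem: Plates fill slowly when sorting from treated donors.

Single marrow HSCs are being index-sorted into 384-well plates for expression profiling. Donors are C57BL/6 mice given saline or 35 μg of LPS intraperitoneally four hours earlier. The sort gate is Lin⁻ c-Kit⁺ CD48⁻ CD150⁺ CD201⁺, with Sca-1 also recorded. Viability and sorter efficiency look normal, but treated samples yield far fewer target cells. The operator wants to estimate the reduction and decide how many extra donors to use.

Remove CD201 from the sort gate and collect live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets from both groups. Four hours of LPS exposure dims CD201 considerably but should leave this population's size intact. Selecting on CD201 thus produces an apparent shortage and sends responding HSCs to waste. Extra donors would only supply more of the same biased subset.

Keep CD201 as an index parameter. Define positivity with a fluorescence-minus-one sample, and record intensity, positive percentage and the size of each subset separately. Retain the negative wells in the analysis, since lacking CD201 does not make a cell a contaminant.

To verify the fix, run an unenriched aliquot with counting beads. The number per bone is HSC events divided by bead events, times beads added, divided by the marrow fraction stained. Similar totals with a larger CD201⁻ subset point to downregulation.

This guidance has a small evidence base. Check for Sca-1 and c-Kit shifts before sorting, and pilot any new timing, dose, strain or stimulus, because induced Sca-1 can admit progenitors.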